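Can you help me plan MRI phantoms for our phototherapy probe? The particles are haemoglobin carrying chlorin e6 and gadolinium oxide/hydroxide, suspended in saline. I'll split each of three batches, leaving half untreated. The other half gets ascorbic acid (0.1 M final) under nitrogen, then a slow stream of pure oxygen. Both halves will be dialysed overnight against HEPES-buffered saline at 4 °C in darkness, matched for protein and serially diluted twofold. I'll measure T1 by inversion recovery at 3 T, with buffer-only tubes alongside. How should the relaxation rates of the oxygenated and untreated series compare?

These particles shorten T1 mainly through water interacting with gadolinium. Haemoglobin's oxygenation state contributes very little, and excess dissolved oxygen will disappear during overnight dialysis. If both halves kept the same gadolinium in the same form, their relaxation rates would nearly coincide.

Your reduction step is likely to prevent that. Ascorbic acid at 0.1 M in unbuffered saline has a pH of roughly 2.6, and a few mg/mL of particles would only raise it to around 3–3.5. Gadolinium oxide/hydroxide dissolves in acid, especially as tiny clusters, and dialysis will then remove much of the released Gd³⁺. Haemoglobin also unfolds at that pH, so it may lose haem or precipitate on neutralisation.

As written, expect the oxygenated series to have lower R1 (1/T1) at matched protein, with a shallower slope against concentration. It could approach the buffer tubes if dissolution is extensive. The size of the drop depends on exposure time and how much gadolinium stays bound to protein, but it would reflect acid damage rather than oxygen loading.

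Use sodium ascorbate, or neutralise the acid beforehand, in HEPES at pH 7.4. Measure gadolinium in both halves after dialysis by ICP-MS or ICP-OES, then plot R1 minus the buffer value against gadolinium concentration. With the reduction kept neutral, the two series should give very similar slopes.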